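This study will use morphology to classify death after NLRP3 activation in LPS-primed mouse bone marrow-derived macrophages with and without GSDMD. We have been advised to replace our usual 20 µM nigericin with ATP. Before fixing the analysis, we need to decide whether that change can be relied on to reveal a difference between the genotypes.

Nigericin can leave both genotypes swollen despite active apoptotic caspases in the knockouts, and both turn caspase-3/7 reporter-positive. Yes, 5 mM ATP separates them in this system: knockouts shrink and fragment while wild-type cells swell. Outcomes are not uniform across laboratories, however, so we will first run both triggers together.

Reporter onset before propidium iodide uptake will serve as corroboration. If reporter-positive knockouts shrink with ATP but swell with nigericin, and NLRP3 inhibition prevents lasting fragmentation, we will adopt ATP for the morphological analysis.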